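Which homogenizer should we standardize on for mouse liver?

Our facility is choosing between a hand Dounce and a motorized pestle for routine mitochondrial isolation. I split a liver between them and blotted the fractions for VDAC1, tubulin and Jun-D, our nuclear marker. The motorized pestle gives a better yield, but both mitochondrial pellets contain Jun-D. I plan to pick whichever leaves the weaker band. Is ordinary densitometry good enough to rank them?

What stands out is that Jun-D is your only measure of nuclear carryover. In some human cells, including the liver cancer line HepG2, Jun-D and c-Jun are also mitochondrial residents and appear in fractions with no detectable histone H3. I can't say whether that holds for mouse liver, but if it does, the weaker band could simply identify the pellet that is poorer in mitochondria. Densitometry cannot separate the two sources, and there is no established mitochondrial share to subtract.

Rank the homogenizers using H3, even if you have to buy the antibody.

1. Spin each homogenate at about 720 × g for 7 minutes, saving the nuclear pellet.
2. Transfer just the top 70% of the supernatant and spin it at 10,000 × g for 12 minutes. Keep the mitochondrial pellet and the cytosolic supernatant.
3. Run the same amount of protein from every fraction, around 15–20 µg. H3 migrates near 17 kDa, so stop before the dye runs off and preferably transfer to a 0.2 µm membrane.
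4. Probe for H3, VDAC1 and tubulin. Both nuclear lanes must show strong H3, or a blank elsewhere tells you nothing.
5. Pass a mitochondrial pellet if it has enriched VDAC1, faint tubulin and at most a trace of H3 after a long exposure. If H3 is obvious, homogenize more gently or repeat the slow spin.

If both devices pass, Jun-D is no reason to give up the better yield. Should you want to keep it as a marker, first check that it tracks H3 in your own liver fractions. Don't switch to CREB, STAT3, RelA, MEF2D, estrogen receptor beta or the glucocorticoid receptor, since all have been reported in mitochondria too.

Liver is also rich in endoplasmic reticulum, which this panel won't detect, so test for that separately if it matters to your users.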